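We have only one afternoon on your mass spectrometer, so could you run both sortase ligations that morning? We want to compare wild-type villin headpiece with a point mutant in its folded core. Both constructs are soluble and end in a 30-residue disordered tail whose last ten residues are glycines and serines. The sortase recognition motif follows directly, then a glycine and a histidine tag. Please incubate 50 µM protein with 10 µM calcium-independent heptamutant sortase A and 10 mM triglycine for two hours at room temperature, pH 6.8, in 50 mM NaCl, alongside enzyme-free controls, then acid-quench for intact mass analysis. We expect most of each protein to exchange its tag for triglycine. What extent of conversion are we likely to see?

Conversion depends on access to the motif, the equilibrium position, the reaction rate and competing hydrolysis.

Sortase reacts poorly with motifs held against a folded surface. Here the motif lies beyond 30 disordered residues, the last ten being glycine and serine, so it should be freely accessible. A core mutation might destabilize the headpiece, but both constructs are soluble and the reacting sequence is remote from the core. The glycine after the motif also supplies the extension needed for efficient cleavage. Both proteins should therefore react similarly.

The reaction is reversible, because the released tag begins with glycine and can attack the enzyme intermediate. However, that fragment cannot exceed 50 µM, against 10 mM triglycine. With an equilibrium constant near one, this 200-fold excess puts the ceiling above 99%.

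Reaching that ceiling requires only five productive turnovers per enzyme in two hours. The substrate is probably below its Michaelis constant, so a first-order estimate is the fairer test. Reaching 90% in 7,200 seconds with 10 µM enzyme requires an effective catalytic efficiency of 2.3 divided by 0.072 M·s, or about 30 M⁻¹ s⁻¹. The heptamutant can be expected to operate in the hundreds to thousands under favourable conditions, leaving room for a severalfold penalty from room temperature and pH 6.8. At that pH, roughly 5 to 10% of the triglycine amine is unprotonated, which still provides at least 0.5 mM reactive nucleophile. Calcium is unnecessary for this variant, and 50 mM NaCl presents no obstacle.

Hydrolysis could gradually consume the product, which retains the recognition motif. Millimolar triglycine strongly outcompetes water for the intermediate, however, so hydrolysed protein should remain a minor species at two hours. It would appear 171 Da below the ligation product and be easily resolved. Loss of the histidine tag separates product from starting material by several hundred daltons, the enzyme-free controls identify the starting masses, and acid stops further reaction while samples wait. Removing the tag may alter ionization somewhat, but not enough to obscure a predominantly converted sample.

The expected result is high conversion, probably around 90% or more, for both wild type and mutant. Both ligations should be run that morning exactly as specified.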